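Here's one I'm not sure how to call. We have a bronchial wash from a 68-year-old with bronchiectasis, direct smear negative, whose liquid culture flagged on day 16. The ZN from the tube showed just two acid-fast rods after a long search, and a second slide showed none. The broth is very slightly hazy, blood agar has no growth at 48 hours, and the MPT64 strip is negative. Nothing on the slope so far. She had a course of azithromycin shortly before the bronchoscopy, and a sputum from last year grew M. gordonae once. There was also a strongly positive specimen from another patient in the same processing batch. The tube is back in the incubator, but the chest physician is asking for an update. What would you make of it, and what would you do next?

I would call this unconfirmed and not yet report a positive culture. My best bet is a scanty NTM, given her bronchiectasis, possibly slowed by azithromycin. Carryover from the strong positive or a staining artefact also needs excluding. MPT64 can be falsely negative with so little growth, so TB remains possible. Last year's M. gordonae was probably incidental.

Keep incubating, and repeat the ZN now and in three to seven days on spun deposit. Broth smears often wash off, even with albumin present. After heat fixing, UV-C helps the medium's albumin hold the cells: use 10 minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under the cabinet's germicidal lamp. This is unvalidated for scanty growth and can weaken acid-fastness, so also stain an unexposed duplicate and a UV-treated smear of uninoculated medium.

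Subculture to fresh broth and solid media, including one at 30 °C. Run a TB complex PCR now, then repeat MPT64 and identify the species once growth is convincing. Hold cultures for six to eight weeks.

Check the processing order, negative control and the other patient's identification. Different species exclude that source, while a match warrants typing. Request three sputa on separate days, ideally at least two weeks off azithromycin.

I would tell the physician: "The culture signalled with very scanty acid-fast bacilli, as yet unconfirmed. NTM is likeliest, but TB and laboratory contamination are not excluded. Please avoid further macrolide monotherapy, which can select resistance, and tell us if you suspect TB clinically. We will update you within a week."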